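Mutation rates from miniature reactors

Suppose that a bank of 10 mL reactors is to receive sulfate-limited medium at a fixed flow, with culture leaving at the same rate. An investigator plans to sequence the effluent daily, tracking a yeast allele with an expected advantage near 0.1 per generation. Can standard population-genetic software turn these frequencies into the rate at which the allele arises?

First test the software on simulations of the reactors themselves. Such programs commonly assume Wright–Fisher dynamics, which can inflate a chemostat mutation rate three- to fivefold at this selection strength while getting the advantage right. The error may differ in miniature vessels, and testing on the program's own simulations will conceal it.

Represent the ancestor, the allele and other beneficial mutants by densities xᵢ, with nutrient S:

- gᵢ = rᵢS/(S + k)
- dxᵢ/dt = xᵢ(gᵢ − D)
- dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y

Use your own maximum growth rates rᵢ, half-saturation constant k, dilution rate D, feed concentration S₀ and yield Y. Draw Poisson divisions, washouts and mutations over short intervals, generating about five trajectories with known parameters near your estimates. Fit each with Wright–Fisher, noting the ratio of fitted to true rate and whether the interval contains the truth.

If the rates are recovered, use the software on the effluent data. If they are inflated, fit the reactor simulator to those data by simulation-based inference.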